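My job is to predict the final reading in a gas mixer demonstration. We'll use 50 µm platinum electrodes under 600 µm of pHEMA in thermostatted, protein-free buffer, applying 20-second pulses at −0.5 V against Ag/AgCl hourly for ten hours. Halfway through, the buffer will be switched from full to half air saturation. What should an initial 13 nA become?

The thick gel's lag is the obvious concern, but five hours is ample for a coating that reaches 90% response in about 37 minutes.

I'm also reusing a sensor whose operation can leave a cumulative aftereffect. At 2-minute spacing, this design gains around 65% in current magnitude daily, perhaps through changes in the polymer, and that would make the mixer seem to deliver too much oxygen. But a gain that large takes hundreds of pulses. We'll apply about ten, on the hourly schedule that suits these electrodes. At roughly 0.1% apiece, they amount to 1%, which is trivial beside a halving.

I'll predict about 6.5 nA, keep the schedule, and convert current to oxygen with the ordinary starting calibration.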